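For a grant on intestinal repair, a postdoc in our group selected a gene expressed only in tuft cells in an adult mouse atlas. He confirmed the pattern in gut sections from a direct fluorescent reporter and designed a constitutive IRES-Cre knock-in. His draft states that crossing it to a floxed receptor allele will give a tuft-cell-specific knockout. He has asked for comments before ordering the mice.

The specificity claim is premature. Both pieces of evidence describe adult expression, whereas a deletion made in an embryonic cell persists in all its progeny. Tnfrsf17 (BCMA) would pass both of his checks, being restricted to antibody-secreting cells in adults. Nevertheless, it is transiently transcribed at the 4- to 8-cell stages, and constitutive BCMA-Cre turns on a sensitive reporter throughout the body.

Before ordering, he should tabulate his gene in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implantation and early post-implantation stages. Each needs its own entry, because a pulse can end before the blastocyst or begin after it.

Early transcripts would not prove recombination, but he should then treat the receptor as potentially deleted everywhere and consider CreERT2 induced in adults, with uninduced controls.

The grant should also include a reporter cross before colony expansion, comparing gut, blood and other organs with Cre-negative reporter littermates. Widespread signal limited to carriers would suggest embryonic activity, whereas signal without inherited Cre would suggest parental germline recombination or maternal carryover.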